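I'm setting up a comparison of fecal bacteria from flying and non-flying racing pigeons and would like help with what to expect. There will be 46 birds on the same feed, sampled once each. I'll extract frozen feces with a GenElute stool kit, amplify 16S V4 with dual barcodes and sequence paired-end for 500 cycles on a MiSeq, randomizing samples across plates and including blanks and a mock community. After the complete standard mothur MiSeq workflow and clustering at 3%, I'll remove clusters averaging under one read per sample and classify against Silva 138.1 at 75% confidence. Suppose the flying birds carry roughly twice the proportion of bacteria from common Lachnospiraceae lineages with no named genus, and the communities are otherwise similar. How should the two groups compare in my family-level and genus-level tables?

Let's follow those Lachnospiraceae from the dropping to the table. Freezing largely preserves their DNA, but they have Gram-positive walls, so incomplete lysis could leave some in the discarded debris. That would lower their recovery by a similar factor in both groups. Erasing a doubling would take near-total loss or a group-specific bias, and neither is likely. Your mock will help show any gross lysis problem if it contains whole cells.

Standard V4 primers cover this family well, and the roughly 253-base insert is almost fully overlapped by your paired reads, so the sequences should pass assembly, alignment and chimera screening normally. Common lineages will also clear your abundance filter, which requires only about 46 reads in total.

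The step worth a closer look is taxonomy, because the standard workflow removes sequences labelled "unknown", along with chloroplasts, mitochondria, archaea and eukaryotes. However, that label means unclassified even at domain level. A sequence confidently placed in Lachnospiraceae but lacking a genus is retained. It appears as Lachnospiraceae_unclassified, or under a Silva placeholder such as "uncultured" or a named group. These reads would be lost only if you later filtered out such rows yourself.

You should therefore see more Lachnospiraceae in the fliers at family level, with the increase diluted by the family's unchanged members. If the unnamed lineages make up half the family in non-fliers, for example, expect roughly a 1.5-fold rise. At genus level, the increase should sit in the unclassified and placeholder Lachnospiraceae rows, approaching twofold where those lineages dominate the row. Named genera should look similar, apart from a small proportional dip. Keep the unnamed rows in your tables and totals, and use the individual clusters to see which lineages carry the difference.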